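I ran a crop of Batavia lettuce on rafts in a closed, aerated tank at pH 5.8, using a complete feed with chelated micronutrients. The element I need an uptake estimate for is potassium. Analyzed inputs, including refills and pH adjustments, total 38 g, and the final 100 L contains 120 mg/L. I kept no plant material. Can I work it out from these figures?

Solution depletion equals uptake only when what leaves the water ends up in the plants. That can fail for manganese, where over half may go unaccounted for and tissue analysis is needed. You are measuring potassium, whose budget normally closes within about 10% in a closed tank, so ordinary subtraction is appropriate. The remaining solution holds 100 L × 120 mg/L, or 12 g. Subtract that from 38 g and report about 26 g of potassium uptake, estimated from solution depletion.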